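A microbiologist who reads a normal parC sequence from Mycoplasma bovirhinis would expect susceptibility to fluoroquinolone antibiotics. However, standard primers skip a second, divergent version of the gene, which may alone carry the mutation associated with reduced susceptibility.

Vesicle blots can mislead too. For unknown reasons, mouse B cells given interleukin-4 alone release vesicles on which CD9 is reliably detected but CD81 is not. In each case, a test for one form gets mistaken for a test for all.

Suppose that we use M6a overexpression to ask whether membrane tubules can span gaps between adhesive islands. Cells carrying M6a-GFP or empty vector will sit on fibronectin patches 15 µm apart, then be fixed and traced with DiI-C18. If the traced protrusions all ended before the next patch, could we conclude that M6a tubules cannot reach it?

DiI corresponds to the primers or the CD81 antibody, and the induced tubule to the form that escapes them. The end of the staining need not be the end of the membrane, so real bridges could be scored as failures.

DiI can leave thin M6a tubules incompletely filled, selectively shortening them despite identical staining. Fixation can also physically remove protrusions, which no better label will repair. Before drawing a conclusion, do the following.

1. Trace M6a's tag, and replace empty vector with a similarly tagged, non-tubulating surface membrane protein.
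2. If a shared stain is needed, use red constructs and 5 µM NBD-C6-sphingomyelin in PBS for 1–3 hours, checking the tips against the tag.
3. Compare tag-channel counts and lengths live and fixed in both groups. If either falls, score the gaps live.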